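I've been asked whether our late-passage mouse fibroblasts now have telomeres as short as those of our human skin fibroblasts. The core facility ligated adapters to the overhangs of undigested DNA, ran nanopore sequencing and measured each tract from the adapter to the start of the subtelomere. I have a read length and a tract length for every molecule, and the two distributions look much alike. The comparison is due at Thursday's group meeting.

Mouse chromosome ends have few restriction sites next to their repeats, so a HinfI fragment brings along about 10 kb of other DNA, against a few kilobases in humans. If these were Southern blot sizes, an apparent match would hide much shorter mouse tracts. I would then have to plot mean size against signal for equally loaded mouse samples and subtract the zero-signal intercept.

My numbers, though, stop where the subtelomere begins. They are already repeat lengths in both species, and subtracting anything would remove real telomere. I can compare them directly.

I'll summarize the reads in the normal way. Keeping only complete telomeres would favor short ones, so for each culture I'll sort reads from longest to shortest, track the running median tract length, and stop adding reads once read length drops below it. On Thursday I'll show both medians with their uncertainty and the fractions under 3 kb. If those agree, I'll say that the cultures have similar telomere lengths.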